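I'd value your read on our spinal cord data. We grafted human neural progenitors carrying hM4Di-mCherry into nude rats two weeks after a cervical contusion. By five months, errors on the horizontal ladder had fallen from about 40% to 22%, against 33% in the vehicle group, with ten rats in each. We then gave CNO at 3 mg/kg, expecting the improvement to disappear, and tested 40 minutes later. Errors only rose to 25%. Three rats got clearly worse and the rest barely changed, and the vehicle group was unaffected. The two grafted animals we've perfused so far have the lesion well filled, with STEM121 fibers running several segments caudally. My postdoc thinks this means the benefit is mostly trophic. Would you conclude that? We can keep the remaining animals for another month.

Not yet, because you haven't shown that CNO inhibited the graft. Transgenes can switch off as progenitors become neurons, so mature, connected cells may lack hM4Di. That could explain why only three responded. I'd use the month this way:

1. Stain the two perfused cords for mCherry, human nuclei, NeuN and human synaptophysin. Select human neurons with mCherry hidden, then count how many express it. STEM121 alone doesn't establish receptor expression or connectivity.
2. Repeat the ladder in a blinded crossover with saline and deschloroclozapine (0.1 mg/kg, testing at 15 to 30 minutes), including controls. Run three sessions each, since full reversal is only about 11 points.
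3. Confirm inhibition by slice recording (including mCherry-negative neurons, dye-filled and confirmed as human afterward), or less directly by graft c-Fos after walking, then compare each rat's expression with its behavioral change.

If inhibiting nearly all graft neurons leaves the benefit intact, ongoing graft activity probably contributes little, though trophic support, remyelination and host plasticity would all remain candidates.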